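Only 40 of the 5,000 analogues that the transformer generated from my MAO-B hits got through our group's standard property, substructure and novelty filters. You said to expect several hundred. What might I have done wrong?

Possibly nothing. Several hundred was too firm an expectation, since the yield depends heavily on your hits and filters. My best bet is that the filters reject features inherited from the hits. MAO-B inhibitors are often small and lipophilic, and common classes such as propargylamines, chalcones and coumarins trigger standard structural alerts.

The quickest test is to put the hits themselves through the property and substructure filters. Then apply each rule separately to the 5,000 outputs and count the failures. If the parents fail, exempt the motifs you deliberately accept and set the property limits around the series, keeping any you need for brain penetration.

Next I would suspect the novelty rule. These transformers usually make close analogues, so rejecting everything above, say, 0.4 Tanimoto similarity to your hits or known inhibitors can remove nearly all of them. For hit expansion, exclude only exact matches and use similarity for ranking.

You may also have far fewer than 5,000 distinct molecules, so count the valid, unique structures. If there are only a few hundred, use more hits as inputs, sample at a temperature of about 1.2, or try a checkpoint trained for larger changes. If losses remain unexplained, strip salts, standardise charges and check that failed property calculations aren't counted as rejections.

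Refilter the existing output before generating more, and inspect about 20 rejects from the harshest rule. If they really are poor compounds, keep the filters and sample more from the parents that gave survivors, or use reinforcement learning with the filters in the score. If your 40 are varied and makeable, they may already be enough for a first round.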